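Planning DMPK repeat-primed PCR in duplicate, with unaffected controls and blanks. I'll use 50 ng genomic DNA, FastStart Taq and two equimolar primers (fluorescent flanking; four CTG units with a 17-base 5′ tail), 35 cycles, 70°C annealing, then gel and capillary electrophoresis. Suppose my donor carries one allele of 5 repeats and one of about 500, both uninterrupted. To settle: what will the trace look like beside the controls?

The signal begins with roughly 7,500 copies of each allele in 50 ng of DNA. The four CTG units can pair in only about two full registers on the five-repeat allele, but in nearly 500 on the expansion. Each priming position, once copied from the fluorescent flanking primer, gives a labelled fragment, with neighbouring positions three bases apart.

The first possible loss is at annealing, because a 12-base match melts well below 70°C. Initial priming will therefore be inefficient. However, primer is in vast excess, Taq can capture brief pairings by extending them, and the expansion offers many sites. Once the tail has been copied, the whole 29-base primer matches and amplification becomes much more efficient. A slow start should cost yield, but it would have to be severe to leave nothing after 35 cycles. Weak or absent control peaks would reveal this and call for cooler annealing.

The next concern is the absence of a third, tail-specific primer. That primer normally sustains amplification when the repeat primer is deliberately scarce. Here the repeat primer is equimolar and does that job itself. It can also prime internally on earlier products, converting long fragments into shorter ones. Together with more efficient copying and capillary injection of short fragments, this leaves the far end of the expansion unrepresented. It would hide the expansion only if the ladder died within the normal range, up to about 34 repeats, which is unlikely for products only around 100 bases longer than the shortest.

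The donor should therefore show a strong peak or small cluster at the five-repeat position, followed by a continuous, diminishing ladder at three-base spacing that runs beyond the normal range and fades long before 500 repeats. The gel may show a short band with a faint smear above it. Unaffected controls should give short ladders ending at their longer allele, and blanks should show only primer-related signal. The trace will identify an expansion without measuring its size.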